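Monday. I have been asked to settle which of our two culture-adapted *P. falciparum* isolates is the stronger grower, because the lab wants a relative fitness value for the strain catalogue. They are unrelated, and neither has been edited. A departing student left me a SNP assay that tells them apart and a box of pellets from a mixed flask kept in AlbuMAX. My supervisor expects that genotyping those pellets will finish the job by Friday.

A quick answer from those pellets would label one isolate "fitter" when it might only be fitter in AlbuMAX. Between unrelated strains, switching to human serum can reverse the winner, and more replicates of the same flask would never reveal that. I don't know whether this pair will flip, so I need both media running side by side.

I'll split one base, adding 0.5% AlbuMAX II to half and 10% compatible, non-immune serum to the rest. Since both isolates are used to AlbuMAX, each needs two cycles on its own in each medium first. Otherwise I could be measuring their reaction to the move.

Then I'll mix synchronized rings equally in replicate wells, keeping red cells, lots and feeding matched, and take DNA from cycle zero through seven. The SNP assay needs checking against known mixtures. With p as the first isolate's share, the slope of ln[p/(1−p)] per cycle, over the quantifiable range, gives its advantage.

I'll test whether that slope differs by medium and recheck with new serum and donor cells. The catalogue gets two labelled values.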